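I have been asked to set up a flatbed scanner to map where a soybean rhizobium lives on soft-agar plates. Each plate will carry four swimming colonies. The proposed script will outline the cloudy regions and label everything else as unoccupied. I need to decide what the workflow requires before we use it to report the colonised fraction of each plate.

My scanner will see cloudiness, yet clear agar near swimming colonies can contain millions of living cells per millilitre. Those outside probably swim there, whether as a separate advance party or as the normal fringe, too sparse to see.

I need to sample the gaps and points about 16, 8, 4 and 2 mm out, working inward with clean tips. I will dilute and plate these alongside uninoculated agar and a spiked recovery control. I will label a region unoccupied, to my detection limit, only when it matches the blank and recovery is good.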